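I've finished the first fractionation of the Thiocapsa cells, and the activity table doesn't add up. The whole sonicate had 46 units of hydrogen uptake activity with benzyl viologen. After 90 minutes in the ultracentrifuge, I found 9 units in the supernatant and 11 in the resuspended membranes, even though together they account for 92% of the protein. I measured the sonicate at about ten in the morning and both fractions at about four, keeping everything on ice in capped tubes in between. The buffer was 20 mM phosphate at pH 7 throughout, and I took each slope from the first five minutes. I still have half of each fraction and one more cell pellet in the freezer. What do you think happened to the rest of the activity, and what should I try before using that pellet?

My best bet is reversible oxidative inactivation during those six hours. Thiocapsa hydrogenase can reactivate slowly, so five-minute slopes may mostly measure the lag. Try these on small portions, in order:

1. Incubate each fraction under H₂ for 30 to 60 minutes at assay temperature, with a trace of reduced viologen. Add anaerobic benzyl viologen and take the steepest sustained slope. Extend the incubation if activity is still rising.
2. Recombine the fractions in their original proportions. More activity than their sum suggests that you separated an electron transfer partner.
3. Homogenize the membranes and assay with 0.1% Triton X-100. An increase points to clumps or poor dye access.

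If the supernatant stays low, desalt some anaerobically and add 2.5 mM fresh reduced glutathione. This can sustain cyanobacterial hydrogenase, perhaps by removing inhibitors and aiding reactivation, but is unproven in Thiocapsa, so compare with an untreated portion.

If nothing helps, fractionate the last pellet anaerobically, keeping some sonicate to activate and assay alongside the fractions.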